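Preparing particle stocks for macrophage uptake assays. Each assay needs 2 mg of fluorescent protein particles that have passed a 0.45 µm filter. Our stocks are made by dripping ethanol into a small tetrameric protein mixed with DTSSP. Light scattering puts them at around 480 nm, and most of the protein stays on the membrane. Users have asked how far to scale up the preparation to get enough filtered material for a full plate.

Reduce the diameter before scaling up, since these particles exceed the pore rating. DTSSP present during ethanol addition can enlarge them.

1. Dissolve protein at 3 mg/mL in 1 mL PBS without DTSSP, so temporary contacts are not locked in.
2. Add 4 mL absolute ethanol at 1 mL/min, stirring at 600 rpm at room temperature, to assemble the cores.
3. Spin at 15,000 × g for 15 minutes to remove the ethanol. Sonicate into 1 mL PBS, which has no competing amines.
4. Fix the finished cores with 5 mM DTSSP, stirring for one hour at 4 °C.
5. Stop the reaction with 30 mM Tris, pH 7.4, for 15 minutes.
6. Remove spent reagent by spinning at 20,000 × g for 30 minutes at 4 °C, then sonicate into buffer.
7. Measure diameter and recovery, because evidence across proteins is thin and unfixed cores may dissolve. If they do, use the lowest early DTSSP dose that preserves them.
8. Filter, then divide 2 mg by the fraction of starting protein recovered. This gives the input needed per assay.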